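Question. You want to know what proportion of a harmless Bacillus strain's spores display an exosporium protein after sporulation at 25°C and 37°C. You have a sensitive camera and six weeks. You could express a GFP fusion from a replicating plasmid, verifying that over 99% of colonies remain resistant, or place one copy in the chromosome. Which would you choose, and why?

Model answer. The first option verifies a starting condition and relies on everything afterwards succeeding. Whenever several steps separate a check from an outcome, failures in those steps go unseen and the check promises too much. In Hydra, gadolinium multiplies the cups with which cells engulf fluid, yet dye-filled vesicles don't detectably increase, for reasons still unresolved.

Here the resistance marker is the cup, and the glowing spore is the finished vesicle. Labelling would be assumed nearly complete, so dark spores would be misread as naturally lacking the protein.

Choose the chromosome. Plasmid fusions can leave a substantial dark fraction even with over 99% retention, possibly because copy number varies. Single-copy fusions are dimmer but generally label over 90%. Integrate at the amylase gene with the native promoter and ribosome binding site. At each temperature, select a few hundred spores in brightfield, score fluorescence against an untagged strain, and repeat with independent preparations.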